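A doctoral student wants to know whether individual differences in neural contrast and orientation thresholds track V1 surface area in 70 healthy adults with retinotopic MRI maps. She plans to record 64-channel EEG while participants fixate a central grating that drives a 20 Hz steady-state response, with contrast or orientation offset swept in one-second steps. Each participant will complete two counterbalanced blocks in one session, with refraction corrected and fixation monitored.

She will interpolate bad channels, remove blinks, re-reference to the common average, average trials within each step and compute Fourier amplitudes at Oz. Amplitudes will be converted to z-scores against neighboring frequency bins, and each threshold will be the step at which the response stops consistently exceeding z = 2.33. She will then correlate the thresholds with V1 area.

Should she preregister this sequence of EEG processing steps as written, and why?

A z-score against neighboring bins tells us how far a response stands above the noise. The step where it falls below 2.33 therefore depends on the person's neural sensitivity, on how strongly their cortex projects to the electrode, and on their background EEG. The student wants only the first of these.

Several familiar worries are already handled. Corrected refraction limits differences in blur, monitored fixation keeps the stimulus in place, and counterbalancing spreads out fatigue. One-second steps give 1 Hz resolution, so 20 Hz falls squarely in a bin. The reference needs more thought, because it helps set the noise in every z-score. Is the whole head the best thing to subtract from Oz? Distant electrodes share little of the occipital background, so they cancel little of it, and they bring muscle artifacts of their own. Adjacent electrodes share much of that background. They also carry some response, but a central grating should produce a fairly sharp peak at Oz, so subtracting them could remove proportionally more noise than signal.

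As written, then, her plan risks noisier thresholds than necessary and a diluted correlation with V1 area. She should replace the common average with a local reference, taking Oz minus the mean of O1, O2, POz and Iz after interpolation. Before registering it, she should process a few pilot participants both ways to check that z-scores and agreement between blocks really improve. Differences in how strongly each cortex projects to the scalp will remain, so she should also report whether the correlation survives adjustment for maximum response amplitude.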